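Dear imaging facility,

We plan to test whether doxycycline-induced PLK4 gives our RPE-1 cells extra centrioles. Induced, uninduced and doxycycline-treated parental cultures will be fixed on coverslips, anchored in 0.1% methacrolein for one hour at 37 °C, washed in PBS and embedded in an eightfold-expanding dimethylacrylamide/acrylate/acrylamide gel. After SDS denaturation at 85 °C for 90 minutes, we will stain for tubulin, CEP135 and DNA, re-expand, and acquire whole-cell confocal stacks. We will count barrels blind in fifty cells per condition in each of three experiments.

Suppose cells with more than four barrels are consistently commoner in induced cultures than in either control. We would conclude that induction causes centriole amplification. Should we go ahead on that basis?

Thank you for setting out the workflow. What matters most is whether any step could create extra barrels specifically in induced cells. Methacrolein reacts with proteins to anchor them and could mask some epitopes, while fixation crosslinks can make compact centrioles resist expansion. Hot SDS should relieve much of that resistance, although it may cost some signal. These effects would mainly give dim or distorted centrioles in all three groups, and your proposed result already assumes recognizable barrels. Tearing is also unlikely to turn one centriole into several complete tubulin cylinders with associated CEP135.

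Resolution should be adequate. Eightfold expansion makes a centriole roughly 1.5 to 2 µm wide, so confocal imaging should separate even procentrioles crowded around one parent. Local underexpansion would affect dimensions much more than counts, and whole-cell stacks limit losses outside the focal plane. Very young procentrioles could be missed, but that would tend to understate amplification. Excess PLK4 can also form aggregates that recruit centrosomal proteins, but counting barrels rather than spots largely excludes them.

Doxycycline can affect mitochondria and proliferation, which your treated parental cultures address. Leaky expression in uninduced cells would narrow the difference. Accumulation in S or G2 would increase the number of cells with four centrioles, but should not take them above your threshold. Failed cytokinesis could contribute extra centrioles, although this would still be a consequence of induction, and your conclusion does not specify the route. Likewise, p53-dependent arrest in RPE-1 cells may limit the effect without creating a false one.

I would go ahead as planned. With a consistent excess over both controls, I am confident that the risk of a preparation artifact is low and that centriole amplification on induction is the appropriate reading.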